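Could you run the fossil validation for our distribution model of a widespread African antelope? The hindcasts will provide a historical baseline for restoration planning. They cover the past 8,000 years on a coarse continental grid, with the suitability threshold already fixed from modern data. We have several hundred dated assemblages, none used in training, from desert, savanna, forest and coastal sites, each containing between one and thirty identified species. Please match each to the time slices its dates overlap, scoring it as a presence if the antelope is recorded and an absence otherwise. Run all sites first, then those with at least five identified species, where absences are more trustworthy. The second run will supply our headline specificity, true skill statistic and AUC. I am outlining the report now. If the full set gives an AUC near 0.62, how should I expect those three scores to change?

A fossil assemblage can lack the antelope because it never lived there or because its bones were never recovered. Requiring five species removes many absences of the second kind, which unfairly penalize the model in suitable habitat. If richness reflected sampling alone, independently of environment, all three scores should improve.

The threshold is fixed and the fossils were excluded from training, so neither retuning nor circularity will drive a change. Coarse cells and broad dates blur the matches, but they affect both runs. Richness, however, also depends on habitat. Deserts support few large mammals, and acidic forest soils preserve bone poorly, whereas savannas can yield long species lists. The filter is therefore likely to discard many sites where an antelope of open country is correctly predicted to be absent. Meanwhile, a list of five species can still easily miss a member of a rich savanna fauna.

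Specificity depends on which group of absences shrinks proportionally more. Suppose, for illustration, that 100 absences fall in unsuitable cells and 100 in suitable cells, giving 0.50. If the filter keeps 30 of the former and 50 of the latter, specificity drops to about 0.38, although the model is unchanged. Sensitivity should move less, because presences already tend to come from richer assemblages. The true skill statistic, which is sensitivity plus specificity minus one, would then follow specificity downward. AUC would lose its easiest comparisons, those between savanna presences and desert absences, and 0.62 leaves little margin above chance.

The report should therefore be outlined to expect lower specificity, with the true skill statistic and AUC flat or lower. Confidence in that direction is only moderate, since the distribution of richness across these sites is still unknown. Both runs can proceed, but retained presences and absences should be tabulated by habitat before either supplies the headline. If desert and forest sites largely disappear, the second run is a narrower and harder test, and cannot stand for continental performance.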